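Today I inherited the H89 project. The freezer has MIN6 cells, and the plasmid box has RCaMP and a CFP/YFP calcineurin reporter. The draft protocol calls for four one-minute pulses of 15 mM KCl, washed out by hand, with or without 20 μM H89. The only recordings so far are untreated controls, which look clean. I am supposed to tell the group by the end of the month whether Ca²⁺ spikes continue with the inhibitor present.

I will transfect sister dishes with YC-Nano50 plus RCaMP from the outset, and let YC-Nano50 decide whether spikes occur. Those dishes cannot carry the calcineurin reporter, because the colors would coincide.

My worry is that H89 can flatten RCaMP while spikes continue. Early RCaMPs are half occupied near 1 μM Ca²⁺ and YC-Nano50 near 50 nM, so a weakened spike could register on the latter alone. An ionomycin response would be too large to test that.

Both sets get the same four pulses, with and without H89. I must add the drug beforehand and replace it at every wash. I'll subtract background, normalize yellow/cyan and red signals to baseline, and check that both indicators track every control pulse. A spike has to coincide with KCl, reverse, and exceed a buffer-only exchange.

If only YC-Nano50 moves, I'll write that spikes persist in parallel cells, undetected by RCaMP. If neither moves, I'll first exclude resting saturation. I won't claim unchanged size from a sensor that saturates and buffers, and affinity remains my likely explanation rather than a proven one.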